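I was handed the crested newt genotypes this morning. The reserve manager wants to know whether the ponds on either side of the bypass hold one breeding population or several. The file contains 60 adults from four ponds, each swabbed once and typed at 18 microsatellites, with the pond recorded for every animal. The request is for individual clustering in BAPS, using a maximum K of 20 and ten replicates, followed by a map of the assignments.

A hasty BAPS count can omit small, faintly distinct populations, because the maximum K also restricts how finely the sample is split at the outset. That happens with roughly a thousand individuals or more, where I would check against a site-level score and try maxima in the hundreds. Here I have 60 newts. Twenty starting clusters average three animals each, which is already very fine. I will run the ten replicates as requested, confirm that they agree on a count below the maximum, and map the partition with the highest log marginal likelihood.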